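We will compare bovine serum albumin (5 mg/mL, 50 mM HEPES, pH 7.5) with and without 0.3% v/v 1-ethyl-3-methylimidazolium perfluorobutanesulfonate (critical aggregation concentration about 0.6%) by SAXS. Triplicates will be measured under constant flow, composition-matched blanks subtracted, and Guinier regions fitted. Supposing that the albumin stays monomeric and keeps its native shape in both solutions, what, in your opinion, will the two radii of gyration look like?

A Guinier fit measures how a particle's excess electron density is spread about its centre. Matched blanks remove the free ionic liquid, which at half its aggregation concentration should form no micelles, but electron-rich fluorinated anions bound to albumin remain in the signal. Could they enlarge the radius without any change in shape? Ten bound anions would add roughly 5 to 10% to the excess electrons, and because albumin's binding pockets are distributed through the molecule, this should shift the radius by only about half an ångström or less. The two radii should therefore be nearly the same, at roughly 2.7 to 2.9 nm, although forward scattering may be somewhat higher with the ionic liquid.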